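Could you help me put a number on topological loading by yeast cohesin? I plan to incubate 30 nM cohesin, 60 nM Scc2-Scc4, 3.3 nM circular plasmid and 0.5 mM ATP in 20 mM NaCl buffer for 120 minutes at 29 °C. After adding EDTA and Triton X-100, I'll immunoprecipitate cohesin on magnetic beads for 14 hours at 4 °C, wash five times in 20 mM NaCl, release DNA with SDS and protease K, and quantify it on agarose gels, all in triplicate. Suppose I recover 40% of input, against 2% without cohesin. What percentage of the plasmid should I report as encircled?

Follow the plasmid through your protocol. After incubation it can be free, encircled, or stuck electrostatically to cohesin or cohesin-bound Scc2-Scc4. Both proteins bind DNA without encircling it, and 20 mM NaCl strongly favours that. With about nine cohesins and eighteen loaders per plasmid, surface binding could account for your entire signal.

EDTA stops further ATP-driven loading, but neither it nor Triton reliably removes surface-bound DNA. The beads collect both bound populations, and five washes at 20 mM NaCl mainly remove free plasmid. SDS and protease then release both into the same gel bands. Your 2% control measures background without cohesin, so subtracting it cannot separate them.

Some encircled plasmid will also be lost through incomplete capture or ring opening overnight, so the result isn't even a strict upper limit.

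You can't report a percentage encircled from this experiment. Report 38% cohesin-dependent recovery under low-salt conditions. To measure entrapment, add washes at roughly 500 to 750 mM NaCl, then linearise the retained plasmid on the beads alongside a mock digest. Encircled DNA should slide off once cut. The share of input that survives salt but is specifically released by cutting is your minimum estimate of topological loading.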